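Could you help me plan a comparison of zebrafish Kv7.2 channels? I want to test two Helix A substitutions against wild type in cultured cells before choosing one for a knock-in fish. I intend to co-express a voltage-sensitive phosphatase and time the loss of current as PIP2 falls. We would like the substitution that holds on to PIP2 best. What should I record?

Record current density at +40 mV for all three channels, with and without PIP5K to boost PIP2, checking that wild type rises. Then time decay (+100 mV, 10 seconds) and recovery (−20 mV, 30 seconds). Timing alone can't identify a tighter binder: in CHO cells, Kv7.2 A337T and A337G slow the decay while increasing the need for PIP2. Fish channels may or may not share this behavior. If a slow mutant starts small and catches up, call it slower to respond and more PIP2-demanding, with affinity unranked. Favor a slow one with normal basal current and little PIP5K gain.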